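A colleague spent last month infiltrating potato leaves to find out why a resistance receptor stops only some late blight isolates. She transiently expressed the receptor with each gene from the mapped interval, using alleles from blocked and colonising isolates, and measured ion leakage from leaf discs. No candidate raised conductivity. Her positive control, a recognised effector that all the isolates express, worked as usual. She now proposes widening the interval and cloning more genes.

These negatives do not justify widening it yet. Colonising isolates already express a recognised effector, which mapping cannot see because it is shared. The interval may encode a suppressor, and her candidate patches had no response to suppress.

She should infiltrate receptor, effector and each allele together, beside the original pairs, receptor-only, receptor-plus-effector and receptor-free patches. Effector dose and total bacterial density must stay constant. Within each leaf, she should look for reduced leakage, even partial, with the colonising allele alone, provided neither allele changes background leakage.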